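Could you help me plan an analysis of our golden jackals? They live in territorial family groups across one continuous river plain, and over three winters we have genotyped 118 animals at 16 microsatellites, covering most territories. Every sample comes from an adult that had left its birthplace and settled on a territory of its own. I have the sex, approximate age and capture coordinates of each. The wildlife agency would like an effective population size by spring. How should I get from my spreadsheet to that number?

Most people would first put all the genotypes into COLONY and estimate effective size (Ne) from the frequency of siblings. For your jackals, that is the right choice.

Extra care is needed when dense sampling picks up young still living with their parents. Those family clusters are thinned by removing close relatives found near one another, and extending the removal distance beyond a territory can unexpectedly depress Ne. Your animals have all dispersed and settled, so you have no such clusters and no distance to choose. Siblings that both won territories reflect their parents' reproductive success, which is what you want to measure.

1. Merge duplicate genotypes, screen the loci for null alleles, and estimate error rates from repeat typing.
2. Confirm that the three winters fit within about one generation, and analyse them as one period. Use your ages to flag possible parents and offspring, which can be mistaken for siblings.
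3. Keep the settled adults, including siblings on adjacent territories.
4. Run COLONY's full-likelihood method with your error rates. Jackals usually form lasting pairs, but allow polygamy if mate replacement is likely to have produced half siblings.
5. Repeat with different random seeds to check convergence, and confirm that your sample size is of the same order as the estimate.
6. If life histories become available, compare with Ne = (kN − 1)/(k − 1 + V/k). Here N counts territorial adults, and k and V are the mean and variance of lifetime offspring that gain territories, using completed lives only.

Send the agency the estimate with its confidence interval, the sample size, the years covered and the mating system you assumed.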